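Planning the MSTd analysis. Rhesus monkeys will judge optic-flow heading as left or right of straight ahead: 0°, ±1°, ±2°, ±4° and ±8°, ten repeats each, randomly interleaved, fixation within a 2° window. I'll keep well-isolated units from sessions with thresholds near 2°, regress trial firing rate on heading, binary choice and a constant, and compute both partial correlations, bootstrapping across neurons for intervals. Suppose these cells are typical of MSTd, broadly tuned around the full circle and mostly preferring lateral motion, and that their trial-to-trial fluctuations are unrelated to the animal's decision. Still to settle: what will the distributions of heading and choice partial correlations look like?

For broadly tuned cells preferring lateral motion, straight ahead lies on the steep, nearly linear flank of the tuning curve. Choice correlates strongly with heading, but partialling removes that shared linear dependence.

Could leftover curvature be credited to choice? It would have to resemble the sigmoidal psychometric function, and tuning this broad bends very little across 16°. The leading departure is quadratic, symmetric about zero, and so nearly orthogonal to choice in this balanced design. With fluctuations unrelated to the decision, there is no heading-by-choice interaction to model either. The linear fit is adequate.

Ninety trials per cell give a null partial correlation a standard deviation of roughly 0.11.

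Heading partial correlations will therefore spread widely on both sides of zero, often reaching significance, with sign set by leftward or rightward preference. Choice partial correlations will cluster around zero, with about 95% within ±0.21 and about 5% significant by chance. The bootstrap interval for their mean should include zero.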